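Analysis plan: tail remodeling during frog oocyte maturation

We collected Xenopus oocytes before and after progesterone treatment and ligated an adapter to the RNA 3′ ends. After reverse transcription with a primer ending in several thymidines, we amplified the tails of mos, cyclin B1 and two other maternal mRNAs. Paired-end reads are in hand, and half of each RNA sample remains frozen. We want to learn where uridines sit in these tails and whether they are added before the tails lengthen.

The natural first move is to plot base frequencies along the amplicon tails and read the order of addition from left to right. That plot alone is unsafe, because these libraries can show U rivaling A at the first position when other preparations show little. Reprocessing the reads would leave any preparation bias in place.

Our conclusions will therefore depend on ribodepleted RNA-seq of the frozen RNA from both stages, aiming for at least a few dozen junction-spanning reads per transcript and stage. In both datasets, we will verify the UTR end against the genome and calculate the U fraction as tails with U at a position divided by tails reaching it. We will tabulate counts by method and judge occurrence, frequency and placement separately.

We will propose that uridylation comes first only if junction U replicates and individual reads show U followed by A. Unconfirmed enrichment will be described as an amplicon finding that may be technical.

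Our primer favors A-ended molecules, so we will not estimate terminal uridylation or U-only tails. Lengthening will be assessed separately, with the stages processed in parallel and the direction checked on a gel.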